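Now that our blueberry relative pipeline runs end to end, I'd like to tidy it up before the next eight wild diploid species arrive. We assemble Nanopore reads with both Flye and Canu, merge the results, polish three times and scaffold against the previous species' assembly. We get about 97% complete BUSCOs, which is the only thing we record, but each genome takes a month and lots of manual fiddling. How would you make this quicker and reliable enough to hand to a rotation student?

I'd cut it to one assembler, drop the merge and automate the rest. With R10.4.1 reads and super accuracy basecalling, use a recent hifiasm in ONT mode at 40x or more, which should take a day or two. For older R9 reads, use Flye and one round of Medaka, plus short read polishing if available.

- Sequence one plant per species. Check the reads first with NanoPlot, and use GenomeScope on accurate reads to estimate size and heterozygosity.
- Keep only the primary assembly and screen for contaminants and organelles. If duplicated BUSCOs, half-depth regions or excess length indicate haplotigs, as is common in outcrossing plants, run purge_dups and recheck.
- Stop scaffolding against the previous species, which passes errors along and can hide real rearrangements. Use Hi-C with YaHS if structure matters. Otherwise, run RagTag scaffold against one fixed, chromosome-level reference and label the order as inferred.
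- Record size, contig N50, duplicated BUSCOs, Merqury quality and completeness (ideally from Illumina reads), and a dot plot. Complete BUSCOs alone miss haplotigs and misjoins. Merging, or scaffolding that copies in sequence, may add false duplicates if either input holds both haplotypes, so compare duplication before and after those steps in your finished genomes.
- Wrap everything in Snakemake or Nextflow with pinned containers and one sample sheet.

Give the student clear rules for when to ask for help, such as size more than 10% off the estimate, BUSCO below 95% or quality below Q40. Have them first rerun a finished species and compare both versions on these measures, which tests the pipeline and your instructions together.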